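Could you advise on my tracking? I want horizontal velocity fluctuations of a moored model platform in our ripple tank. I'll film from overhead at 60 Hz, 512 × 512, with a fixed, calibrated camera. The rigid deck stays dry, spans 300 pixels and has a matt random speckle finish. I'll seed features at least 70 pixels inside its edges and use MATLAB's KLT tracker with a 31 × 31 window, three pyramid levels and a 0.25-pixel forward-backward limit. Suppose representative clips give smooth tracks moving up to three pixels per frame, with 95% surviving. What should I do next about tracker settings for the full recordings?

Smooth tracks that pass a forward-backward test can still belong to the wrong thing, and in a ripple tank the likely impostors are travelling glints and bands of focused light. Your deck gives them little opportunity. It is dry and matt, so there is no water film to reflect or refract, and the speckle supplies strong gradients fixed to the platform itself.

Water could still enter through the coarse pyramid levels, where the window covers more of the scene. At quarter resolution, your 31-pixel window spans about 124 original pixels, reaching 62 to either side of a feature. That fits within your 70-pixel margin. Smoothing or a window corner might pick up a little of the edge, but the coarse level only provides a starting estimate, and the final fit uses a patch well inside the deck. Three pixels per frame is comfortably within its reach.

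Another possibility is that the tracks look smooth because real fluctuations have been suppressed. KLT imposes no temporal smoothing, however, and averaging over a patch of rigid deck preserves its translation. Sampling at 60 Hz should be ample for a moored body whose inertia damps its response to the fastest ripples. Nor is rejection likely to be hiding the quickest movements, since these would affect nearly all the features together, and 95% survive.

Heave and tilt can also appear as horizontal motion in an overhead view. The heave contribution scales with vertical displacement times the distance off axis divided by camera height, so it should be small for ripples beneath an overhead camera. Rocking shifts the deck by a real amount, which the tracker ought to report. Neither would be improved by a different window or error limit.

I see no reason to spend time on further tuning, and with representative clips behaving this well I am quite sure the settings are suitable. Process the full recordings with the same 31 × 31 window, three levels, 0.25-pixel limit and seeding margin.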